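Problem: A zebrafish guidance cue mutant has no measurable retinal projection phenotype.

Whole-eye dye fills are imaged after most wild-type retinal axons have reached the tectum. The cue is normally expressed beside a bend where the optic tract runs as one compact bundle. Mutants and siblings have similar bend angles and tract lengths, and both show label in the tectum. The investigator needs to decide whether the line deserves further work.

Action: Divide the bundle's greatest width beyond the bend by its width at the bend, and compare this ratio between genotypes. Include every well-filled larva, regardless of tectal labeling.

Reason: Losing a cue can arrest many axons at a choice point while sparing others. The spared axons preserve the tract's angle and length, so thinning may be the only obvious sign.

Details: Set landmarks and edge criteria in wild types, and end the search before any normal branching or terminal fanning. Work blind, measuring at right angles to the bundle. Assign zero if nothing passes the bend, and keep a separate count of projections that never get there.

Confirmation: A reduced ratio should come from a narrower distal bundle, with tips accumulating at the bend. Scattered tips call for an older sample to check for delayed growth.

Caution: Support for this measure comes from a single turn in the frog optic tract. Check that wild-type fish give consistent ratios first. Avoid it with sparse fills or where no unbranched stretch is available.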